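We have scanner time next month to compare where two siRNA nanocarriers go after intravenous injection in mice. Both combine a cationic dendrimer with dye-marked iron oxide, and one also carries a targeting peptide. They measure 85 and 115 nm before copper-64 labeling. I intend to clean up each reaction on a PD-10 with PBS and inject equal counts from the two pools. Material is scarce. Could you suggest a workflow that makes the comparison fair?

The most useful change is to filter both pools and match the doses using what comes through. Electrostatic carriers can form aggregates around a micron wide during PD-10 elution in PBS, possibly through resin contact and weakened charge repulsion. If one carrier aggregates more, trapping in the lungs could masquerade as a peptide effect. Matching counts would not protect you, nor would it ensure equal particle doses.

1. Spend a little of each carrier on a trial with stable copper. Follow its size by light scattering through labeling, desalting and filtration. Use the least chelator that labels well, because too much can bring particles near 200 nm and rule out this filter.
2. Accept each trial filtrate only if it has a single size peak and a polydispersity index below roughly 0.3. Compare agarose lanes with and without heparin. Only the heparin lane should contain free siRNA.
3. For the real batches, rinse each column with about 25 mL PBS, add the reaction, and take PBS fractions of about 0.2 mL.
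4. Locate the common maximum of dye signal and radioactivity, and combine about 1 mL around it.
5. Put each pool through its own sterile 0.22 µm PVDF syringe filter. Plan on recovering about 80%. Large particles dominate scattering, so their share of the signal does not predict your loss.
6. Determine each filtrate's activity per milliliter, its purity by thin-layer chromatography, and its concentration from that carrier's own calibration curve. It could be only a twentieth of stock strength.
7. Multiply the chosen dose per kilogram by mouse mass and divide by that concentration. Verify that both volumes are permissible and contain sufficient activity, and sufficient iron for any MRI.

This approach rests on a single particle system, and its effect on organ uptake has not been shown directly. Establish recovery and cargo retention separately for your two carriers before committing animals.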